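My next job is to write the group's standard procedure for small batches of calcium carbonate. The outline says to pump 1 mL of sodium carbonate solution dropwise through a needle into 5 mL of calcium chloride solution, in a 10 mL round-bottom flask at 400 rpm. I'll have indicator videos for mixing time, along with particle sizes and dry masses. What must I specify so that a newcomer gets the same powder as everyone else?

Copying out the volumes and rpm would leave everyone to choose how far the drops fall. For a drop entering 5 mL of 70% ethanol in this shape of flask, 3.5 cm of fall speeds mixing some five- to eightfold at 400–800 rpm. That is at least what doubling the speed achieves, yet it does nothing at 200 rpm. I can't assume those factors for a sustained aqueous feed, so I need to try height and speed together.

First I'll clamp the needle, measuring from the liquid surface to its tip. I'll keep one flow rate Q and one bore d throughout, which holds the wall shear rate, 32Q/(πd³), constant.

To characterise the flask, I'll use 5 mL of 70% ethanol containing methyl red and thymol blue, plus 2.5 µL of 0.5 M HCl. After at least ten turns of the bar, I'll deliver 10.5 µL of 0.15 M NaOH and film the change from red to yellow at 240 frames per second. In one fixed patch of the image, I'll track the standard deviation of normalised green intensity. My endpoint is 95% of the way to its final value, taken as the mean of the last ten frames.

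I need four timings from the surface and four from 3.5 cm at 400 rpm. If the raised needle wins by more than the scatter, it becomes my candidate. If not, I'll repeat at 800 rpm, and use speed to control mixing if height still offers nothing.

Then I'll make real carbonate batches at the candidate setting and with a surface feed at 400 rpm. The quickest mixing needn't give the best powder, so I'll judge size, polydispersity and yield together.

The procedure will give the chosen height in centimetres above the starting liquid, right beside the rpm, followed by the flask, bar, needle and flow rate. Its first instruction will be to set the clamp with a ruler.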